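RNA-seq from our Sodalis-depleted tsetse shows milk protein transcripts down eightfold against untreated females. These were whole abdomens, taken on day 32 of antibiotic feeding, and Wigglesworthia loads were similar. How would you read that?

I'd read it first as a difference in pregnancy stage or status. Milk transcripts rise steeply as the larva grows and fall after birth, so even age-matched groups can differ eightfold. In order of likelihood, I'd consider these explanations:

1. Treated females had stopped breeding, were delayed or had aborted. If you used streptozotocin, 2.5 to 20 µg/ml of blood can atrophy the ovaries and halt deposition after the first cycle despite normal Wigglesworthia loads, probably through direct toxicity. Day 32 is near the second birth or early in the third cycle if dosing began at emergence, so arrest or a few days' delay would show. Check deposition dates and abortions, dissect ovaries from remaining females, and look for larval cuticle transcripts, since whole abdomens include any larva.
2. The antibiotic impaired lactation. Tetracycline in particular affects mitochondria, and similar Wigglesworthia DNA loads don't guarantee normal vitamin provision. Check its B vitamin gene expression by RT-qPCR.
3. Sodalis loss reduced milk production. This is possible, but your design can't separate it from drug exposure.

Next time, record each female's first larviposition and sample a fixed interval later, confirming larval stage by dissection. Remove the larva and run RT-qPCR for mgp1 and a couple of other milk genes on milk gland and fat body from eight to ten females per group. Include Sodalis-free descendants reared without antibiotics for at least two generations. Streptozotocin at 0.5 µg/ml in every meal preserves fecundity and yields cleared offspring in Glossina morsitans morsitans, but needs piloting in other species.

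If the gap disappears with staging, it was pregnancy stage or status. If it remains only in dosed flies, blame the drug. Persistence in the descendants would justify testing whether Sodalis reinfection restores expression.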